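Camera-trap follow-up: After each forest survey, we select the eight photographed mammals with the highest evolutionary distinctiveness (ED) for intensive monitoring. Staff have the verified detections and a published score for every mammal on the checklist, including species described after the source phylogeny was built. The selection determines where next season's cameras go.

1. Flag imputed scores at every rank and identify their method. Simple sorting is unsafe because genus means tend to inflate ED, sharing relatives' ED deflates it, and hybrids can misjudge individual species. Tree-derived scores may need little correction.

2. Sample complete dated mammal trees, holding the molecular topology fixed and confining absent species to their genus or family. This matters most, because it gives every animal its own branches.

3. On each tree, sum L/n from root to tip, where L is branch length and n is its number of descendant species. This apportions shared history evenly.

4. Take medians, then keep the photographed species, since pruning first inflates scores. Note how often each reaches the top eight, to show uncertainty.

5. Plot published against new values by method. Experience differs among labs, so confirm the pattern for your animals.

6. If trees cannot be built, rank tree-derived scores alone and decide flagged species from independent evidence, such as divergence dates. Report the remainder as unresolved, so that a guess does not allocate cameras.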